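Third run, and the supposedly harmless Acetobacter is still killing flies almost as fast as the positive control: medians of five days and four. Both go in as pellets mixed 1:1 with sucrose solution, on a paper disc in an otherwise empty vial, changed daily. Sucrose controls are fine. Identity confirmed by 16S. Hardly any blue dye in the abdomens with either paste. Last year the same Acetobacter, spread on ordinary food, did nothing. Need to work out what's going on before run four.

My best bet is that the flies are starving or drying out. Hardly any dye means they're barely eating either paste, and the disc is their only food and water. That fits Acetobacter doing nothing on ordinary food, and it means the positive control may not be killing by infection either.

Most likely the paste is too thick to drink or dries quickly. Mixing 1:1 also halves the sugar unless I've matched the controls, and the bacteria may deplete it further. Next is refusal of such a dense suspension, perhaps because of acid or spent medium in the pellet. Real harm from the dose comes last, given how little goes in. No need to recheck identity.

Before run four, I'll set up three vials of 20 flies each on sucrose, water only, the current Acetobacter paste, heat-killed paste, paste plus a separate water source, and paste plus separate sucrose. If water rescues them, it's drying. If only sucrose does, and the paste curve tracks water only, it's starvation. Deaths on heat-killed paste would rule out infection as a necessary cause, while survival would point to something live cells do, such as making acid. For a same-day clue, I'll score dye and faecal spots at two and six hours, then check disc wetness and pH at 24.

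For run four itself, I'll wash the pellets, resuspend to a measured OD in 5% final sucrose for every group, and put equal volumes on discs over 1% water agar. A quick dilution series will show the highest density that still gives abdomens as blue as the controls. If feeding stays poor, I'll give a few hours' exposure and return the flies to normal food, or spread both strains on food as I did last year, plating a few surface-sterilised flies to confirm intake.

If the positive control stops killing once the flies are fed and watered, the first three runs can't count as virulence data.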